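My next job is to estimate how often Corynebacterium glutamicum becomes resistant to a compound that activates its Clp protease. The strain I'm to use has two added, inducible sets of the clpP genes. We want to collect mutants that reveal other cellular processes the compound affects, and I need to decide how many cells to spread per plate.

I shouldn't multiply per-copy frequencies. In Bacillus subtilis, two extra clpP copies leave acyldepsipeptide resistance near the single-copy frequency. Each clone has one mutated copy, and resistance is highest when that is the drug-induced native one. Whether Corynebacterium behaves similarly isn't established, so I'll compare parent and induced strain, using independent cultures at the same multiple of each strain's minimal inhibitory concentration. I'll judge dosage from ClpP levels during exposure. Meanwhile, I'll set plating density for the single-copy frequency and sequence every copy and promoter before proposing another target.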